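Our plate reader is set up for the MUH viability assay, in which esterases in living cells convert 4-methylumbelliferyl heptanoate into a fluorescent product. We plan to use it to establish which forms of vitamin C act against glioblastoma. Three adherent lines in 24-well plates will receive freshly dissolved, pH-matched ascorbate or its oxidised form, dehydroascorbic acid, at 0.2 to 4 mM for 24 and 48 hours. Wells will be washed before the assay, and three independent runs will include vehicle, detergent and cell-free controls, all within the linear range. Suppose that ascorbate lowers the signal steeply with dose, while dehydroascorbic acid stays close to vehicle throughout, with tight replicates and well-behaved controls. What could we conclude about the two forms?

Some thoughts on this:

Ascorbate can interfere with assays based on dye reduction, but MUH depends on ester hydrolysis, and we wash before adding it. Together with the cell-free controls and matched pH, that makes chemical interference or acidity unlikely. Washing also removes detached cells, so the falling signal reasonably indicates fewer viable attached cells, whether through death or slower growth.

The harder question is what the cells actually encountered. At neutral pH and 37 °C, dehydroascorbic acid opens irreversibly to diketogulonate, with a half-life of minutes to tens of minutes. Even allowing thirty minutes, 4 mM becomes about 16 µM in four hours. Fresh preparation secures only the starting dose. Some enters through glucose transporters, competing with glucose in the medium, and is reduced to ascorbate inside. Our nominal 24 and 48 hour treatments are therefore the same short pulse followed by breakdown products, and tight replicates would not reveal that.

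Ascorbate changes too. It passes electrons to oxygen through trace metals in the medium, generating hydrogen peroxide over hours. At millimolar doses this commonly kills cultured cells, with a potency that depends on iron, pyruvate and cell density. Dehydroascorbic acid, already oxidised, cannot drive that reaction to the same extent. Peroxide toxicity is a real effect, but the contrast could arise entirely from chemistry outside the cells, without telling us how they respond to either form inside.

Before explaining the contrast, though, we should ask whether the flat signal means unchanged cell numbers. MUH measures the number of cells multiplied by their average esterase activity. A treatment that left fewer cells, each more active, could look like vehicle. Our detergent, blanks and linearity checks do not test that.

The design cannot reveal whether this compound fools the assay. Experimental evidence in glioblastoma cultures suggests that it can: MUH may barely move while millimolar dehydroascorbic acid cuts cell mass by as much as half, even though the readouts agree for ascorbate. This rests on few lines, and greater activity per cell is only a suspected cause.

We could confidently conclude that ascorbate acts in this medium, but dehydroascorbic acid would remain undecided. We should follow each MUH reading with sulforhodamine B staining of the same wells and count cells in parallel wells. If both fall, it is active, probably more weakly than ascorbate. Given its rapid decay, either outcome should be reported as the effect of a single addition.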